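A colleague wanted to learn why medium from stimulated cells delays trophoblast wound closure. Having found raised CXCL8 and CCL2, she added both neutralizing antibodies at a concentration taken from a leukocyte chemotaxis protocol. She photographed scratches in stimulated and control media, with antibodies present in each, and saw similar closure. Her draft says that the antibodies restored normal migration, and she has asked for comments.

Similar closure can arise because the slow group sped up or because the control slowed down. The latter is plausible here, as trophoblasts appear to rely on basal CXCL8 and CCL2 even though an excess hinders them. A leukocyte protocol is designed to abolish signaling and could leave both groups deprived.

The claim needs an unsuppressed reference. She should calculate (stimulated with antibody − stimulated with isotype)/(control with isotype − stimulated with isotype) from percentage closure, with 1 meaning full restoration.

I recommend repeating the scratches with the aim of neutralizing just the increase. Both media should receive each antibody separately and the two together, at zero and in twofold steps spanning roughly 0.125 to 2 µg/mL. She also needs isotypes matched for total IgG and a serum positive control. The dose to report is the lowest that nearly restores closure while leaving controls at normal speed, verified with its neighbors in independent preparations.

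Because this interpretation is still tentative, she should also add graded recombinant chemokines to control medium.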